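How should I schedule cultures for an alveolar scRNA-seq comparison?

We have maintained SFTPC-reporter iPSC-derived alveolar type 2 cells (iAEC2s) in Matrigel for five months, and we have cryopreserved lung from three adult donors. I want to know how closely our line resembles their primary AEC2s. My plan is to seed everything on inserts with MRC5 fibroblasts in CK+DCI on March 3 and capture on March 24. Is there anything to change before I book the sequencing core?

Yes, leave the fibroblasts out of the iAEC2 cultures. Primary cells need them in CK+DCI, but within a week MRC5 cells lower SFTPC in iAEC2s and push a subset into a KRT17-positive transitional state. Your line would look less like primary cells than it really is. It also reaches confluence about three times sooner, so give it a later start.

On March 3, seed 5,000 sorted primary AEC2s with 50,000 MRC5 cells per 24-well insert in 100 µL of 1:1 Matrigel and medium. Do not passage them. On March 17, plate iAEC2s alone in Matrigel droplets at 400 cells/µL, plus 10,000 per insert as a format control. Feed CK+DCI every other day.

On March 24, capture both at similar confluence, together with uncultured AEC2s from those donors. Sort live cells, selecting EPCAM-positive cells from cocultures. Avoid a reporter gate, which hides drift. Report that feeders and duration differ.

Evidence for the fibroblast effect covers only one iPSC line, feeder line and medium. A one-week pilot measuring SFTPC and KRT17 with and without MRC5 will check yours.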